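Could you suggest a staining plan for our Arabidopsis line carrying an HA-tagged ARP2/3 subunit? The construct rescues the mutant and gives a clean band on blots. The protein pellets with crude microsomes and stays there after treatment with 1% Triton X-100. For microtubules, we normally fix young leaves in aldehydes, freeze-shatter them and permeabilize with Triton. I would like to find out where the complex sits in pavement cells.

Immunofluorescence shows only the protein that survives processing, and ARP2/3 can wash out of aldehyde-fixed cells even though it resists Triton in microsomes. Anchor it with the amine-to-thiol crosslinker MBS before and during fixation. Dilute Triton is then tolerated, whereas merely switching to saponin is untested.

Work at room temperature in PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) containing 0.05% Triton. Add MBS from dry DMSO at the last moment, and exclude Tris, glycine and thiols, which consume it.

1. Soak leaves for 20 minutes in 400 µM MBS without aldehydes.
2. Fix for one hour in 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde.
3. Wash twice for 10 minutes, then freeze-shatter.
4. Change to PBS with 0.1% Triton for one hour.
5. Wash twice in PBS with 0.05% Triton and 50 mM glycine, then apply antibody overnight at 4°C.

The evidence is only qualitative, so include untagged plants and leaves without MBS. Co-stain actin, because labelled filaments without HA signal point to extraction.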